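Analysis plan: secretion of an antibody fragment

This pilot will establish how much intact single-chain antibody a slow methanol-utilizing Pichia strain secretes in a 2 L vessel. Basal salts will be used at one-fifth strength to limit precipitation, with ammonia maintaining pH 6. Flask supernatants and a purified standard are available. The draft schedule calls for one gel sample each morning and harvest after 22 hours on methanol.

The medium will receive 5 g/L ammonium chloride, or 10 g for 2 L, before ammonia adjustment and inoculation. This matters more than any change to the assay.

Initial ammonium in mM is approximately 1.1 × phosphoric acid − KOH + ammonium from added salts. Diluting the recipe lowers it from about 350 to 70 mM, and the supplement restores nearly 100 mM. The pH controller senses acidity and cannot be trusted to preserve this reserve. Without supplementation, proteolysis can start abruptly and remove all the fragment between two morning samples.

From the glycerol feed onward, we will measure ammonium and freeze supernatant every three hours, adding more ammonium if it heads toward depletion. Full-length fragment will be quantified against the standard on reducing gels, and its peak will define the harvest time. A band that rises and disappears will be scored as degradation.

The dose rests on limited process experience, and nitrogen starvation is an unproven explanation. Our paired ammonium readings and gels will show whether the dose is adequate here.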